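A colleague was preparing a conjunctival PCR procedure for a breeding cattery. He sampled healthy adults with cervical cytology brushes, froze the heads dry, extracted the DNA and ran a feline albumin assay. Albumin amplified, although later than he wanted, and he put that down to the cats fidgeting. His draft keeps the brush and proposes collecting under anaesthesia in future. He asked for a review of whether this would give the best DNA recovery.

The most useful change is to switch to a small flocked swab. Even in anaesthetised cats, a cervical brush can be expected to recover only about a fifth as much host DNA from healthy conjunctiva. Its stiffness helps loosen cells, but recovery also depends on contact, retention and release during extraction. The softer swab probably sits better in the conjunctival sac, and it is gentler and easier to handle. Brush results alone could never have revealed the shortfall.

Support for this advice is limited to a narrow range of devices and extraction conditions, so he should verify it as follows.

1. He should plan on 8 × (SD/difference)² + 2 cats for 80% power. An assumed SD of 2 cycles for the differences and a target of 1.5 cycles calls for 17, plus spares.
2. He should leave out cats with inflamed eyes, whose inflammatory cells inflate host DNA, and any that test positive for the infection.
3. Every cat should have one eye swabbed and the other brushed, with sides randomised, so that it serves as its own control.
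4. Both heads should be stored, extracted and eluted exactly as routine samples will be, because cells left on a device count against it.
5. He should measure albumin in duplicate with a standard curve. To check for inhibition, he should confirm that tenfold dilution adds about 3.3 cycles for either device.
6. He should subtract each cat's mean swab Ct from its mean brush Ct, check that the differences are roughly normal and use a paired t-test. Overlap between the raw ranges is no reason to call a tie.
7. He should express the swab's advantage as (1 + E) raised to the mean difference, where E is the amplification efficiency and equals 1 at perfect doubling.

The revised procedure may then make a claim about host DNA recovery. Any promise of fewer missed infections must wait for data from infected animals.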